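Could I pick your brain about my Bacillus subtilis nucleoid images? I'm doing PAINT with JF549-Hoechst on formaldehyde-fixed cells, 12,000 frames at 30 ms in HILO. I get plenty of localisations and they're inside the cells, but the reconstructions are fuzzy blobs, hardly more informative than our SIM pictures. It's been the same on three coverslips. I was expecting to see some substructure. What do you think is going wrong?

My best bet is overlapping emitters. A nucleoid is only a few spot widths across, so two molecules bound at once get fitted as one in between, giving plenty of localisations but little detail. In order, I would check these:

1. The dye may be too concentrated. Step through raw frames, looking for isolated spots with dark gaps between events. If you see overlap or a steady glow, dilute five to tenfold, trying 100 to 300 pM, and reject wide or elongated fits.

2. Drift may be smearing the image. Reconstruct the first and last thirds separately and overlay them. An offset calls for cross-correlation correction or fiducial beads.

3. The fits may be imprecise or out of focus. Aim for 10 to 15 nm precision, try 50 ms and more power, and filter on spot width, since projecting the whole nucleoid depth hides structure. If spots are dim in PBS, try fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. It brightens this probe in fixed E. coli, but the gain may differ in Bacillus, so compare photons per frame.

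4. Fixation may have altered the nucleoids. If the data pass those checks, compare with live stained cells, and try adding 2% formaldehyde plus 0.05% glutaraldehyde directly to the culture.

Once spots are sparse, collect 30,000 to 40,000 frames, as 12,000 will probably undersample. Include fast-growing cells from rich medium, whose lobed nucleoids make a good test, and use astigmatic 3D imaging to view thin slices if the projection stays smooth.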